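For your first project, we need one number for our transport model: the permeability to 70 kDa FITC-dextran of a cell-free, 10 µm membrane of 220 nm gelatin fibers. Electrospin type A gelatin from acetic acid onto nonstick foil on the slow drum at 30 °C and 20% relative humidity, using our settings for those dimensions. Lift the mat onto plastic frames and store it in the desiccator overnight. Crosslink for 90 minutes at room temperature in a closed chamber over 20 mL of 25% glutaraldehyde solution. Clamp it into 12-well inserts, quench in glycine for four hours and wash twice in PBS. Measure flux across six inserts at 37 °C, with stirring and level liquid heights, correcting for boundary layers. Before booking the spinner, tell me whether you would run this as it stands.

The spinning conditions are reasonable. Warm, dry air favors solid fibers, the settings are established for these dimensions, and nonstick foil and frames limit damage during lifting. After a night in the desiccator, the mat should still be an open network of 220 nm fibers, but it will also still be water soluble.

It next enters a closed chamber over a solution that is about 75% water. Water makes up roughly 94% of the molecules in that liquid, so the humidity could approach 90% or more, and 20 mL is ample to sustain it. Gelatin absorbs water quickly, while crosslinking takes time. The fibers could therefore swell, soften and fuse before they are fixed, turning the mat into a partly continuous film. Prior drying offers little protection to fibers this thin.

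Nothing downstream would reliably reveal that change. A fused sheet could clamp well, survive washing and give six closely agreeing values. Yet 70 kDa dextran, typically about 12 nm across, passes easily between open fibers and much more slowly through crosslinked gelatin, so the number could describe a different material from the one in the model.

The later steps raise less concern. Glycine caps residual aldehydes that might retain tracer, and level liquid heights remove pressure-driven flow. Boundary layers could contribute much of the resistance across so thin a membrane, but stirring and correction already address them. Dissolution at 37 °C is a concern only if crosslinking is inadequate, which argues against simply shortening the exposure.

The protocol should not be run as it stands. Confidence is high that fusion is a real risk, although its extent at 90 minutes is unknown. Book the spinner, but crosslink with little water present, using glutaraldehyde diluted into absolute ethanol. Before measuring the six inserts, soak one treated piece in PBS at 37 °C, critical point dry it, and compare it with untreated mat by SEM to confirm that the fibers and open pores survive.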